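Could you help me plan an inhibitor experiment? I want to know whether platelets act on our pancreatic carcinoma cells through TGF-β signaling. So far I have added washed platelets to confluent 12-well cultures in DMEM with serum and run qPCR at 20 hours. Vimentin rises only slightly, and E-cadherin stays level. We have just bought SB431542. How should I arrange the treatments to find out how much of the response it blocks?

First make sure you have a full response to inhibit, because partial blockade of a slight rise will be lost in noise. DMEM's roughly 1.8 mM calcium may be holding induction down, probably by letting platelets activate before they arrive at the cells. EGTA can help, although the evidence is narrow and that explanation is unconfirmed.

1. Store the washed platelets at room temperature, at 2–4 × 10⁸/mL, in PBS containing 0.2% disodium citrate and 1% BSA.
2. Give each confluent well about 440 µL of fresh medium. Leave the serum in for now, and skip thrombin, which would bypass triggering by your cells.
3. Lay out 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA, each with buffer, platelets or 20 ng/mL TGF-β. Take the most care here. The likely optimum is near 2 mM, about equal to the calcium, and you could lose almost the whole response above 3 mM.
4. Add EGTA at the last moment, then platelets to 2 × 10⁷/mL. For 2 mM in a final 480 µL, you need 2 × 480 ÷ 100 = 9.6 µL of 100 mM stock.
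5. Rinse off the platelets and collect RNA at 18–20 hours.
6. Pick the dose giving the most platelet-induced vimentin while attachment, baseline and the TGF-β response stay unchanged. Comparison with no EGTA tells you whether chelation helped.
7. Now pretreat fresh cultures with 5 µM SB431542 or vehicle for 30 minutes. Add your chosen EGTA dose, followed immediately by buffer, platelets or TGF-β, and harvest as before.
8. Confirm that the inhibitor blocks the TGF-β control. Then compare platelet induction with and without inhibitor, each against its own buffer wells. A reproducible reduction supports signaling through this pathway.

If induction stays small, check whether your cells already express abundant vimentin. Steady E-cadherin is no cause for concern, since it can persist even when vimentin rises strongly.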